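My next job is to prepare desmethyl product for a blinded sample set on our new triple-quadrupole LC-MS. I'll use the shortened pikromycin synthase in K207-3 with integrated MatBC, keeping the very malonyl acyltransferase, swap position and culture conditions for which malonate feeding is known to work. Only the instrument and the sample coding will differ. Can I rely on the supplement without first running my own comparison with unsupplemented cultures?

Yes, I can, because the effect happens in the cells, and my construct and cultures are unchanged. With propionate alone, malonyl-CoA limits the desmethyl product, and the methyl product can dominate. Importing and activating malonate shifts that balance over a hundredfold, whichever calibrated instrument reads it.

I'll grow the cells in EZ-rich medium to an OD600 near 0.6, cool to 18 °C, and add 0.1 mM IPTG, 20 mM propionate and 20 mM neutral disodium malonate. I'll skip the pilot, size the batch for about 1 mg/L, and harvest after six days.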